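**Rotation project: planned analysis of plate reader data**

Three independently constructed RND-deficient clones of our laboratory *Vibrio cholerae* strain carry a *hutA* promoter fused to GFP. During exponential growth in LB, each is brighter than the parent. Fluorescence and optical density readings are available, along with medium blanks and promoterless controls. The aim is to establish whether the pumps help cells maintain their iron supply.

The primary test will be whether the extra brightness survives deletion of *cpxR*. Agreement among clones cannot establish iron shortage, since all should have an active Cpx envelope stress response, which induces *hutA*.

We will delete *cpxR* from the parent and each clone. Every strain will receive separate fusions for *hutA*, three additional Fur targets (*irgA*, *tonB1* and *vibF*), and *cpxP* to track Cpx. After subtracting blanks, we will divide fluorescence by optical density, subtract the promoterless value, and calculate clone-to-parent ratios within each *cpxR* background.

Starvation predicts several Fur ratios above one even without CpxR. Cpx induction predicts that only *hutA* rises among them, returning to about one in the deletions. We expect the latter, but that expectation rests on one genetic background, so ours needs testing.

To verify reporter sensitivity, every strain will also spend an hour in 130 µM dipyridyl, alone or with equimolar iron.

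Dimming after iron addition or loss of vibriobactin synthesis will not be scored as relief of starvation. Either change silences Cpx, apparently by preventing siderophore from accumulating inside cells.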